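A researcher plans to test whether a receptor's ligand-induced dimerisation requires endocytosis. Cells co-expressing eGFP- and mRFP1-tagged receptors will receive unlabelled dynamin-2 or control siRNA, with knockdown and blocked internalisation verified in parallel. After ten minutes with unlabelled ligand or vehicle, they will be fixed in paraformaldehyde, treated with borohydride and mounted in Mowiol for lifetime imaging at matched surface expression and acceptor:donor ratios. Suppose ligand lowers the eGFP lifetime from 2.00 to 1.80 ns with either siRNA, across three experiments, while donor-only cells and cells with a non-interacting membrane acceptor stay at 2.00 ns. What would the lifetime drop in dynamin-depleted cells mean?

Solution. A fall from 2.00 to 1.80 ns corresponds to an apparent FRET efficiency of ten percent, provided that energy transfer is what shortened the lifetime. The baseline is below the roughly 2.4 to 2.6 ns typical of live-cell eGFP, so the preparation deserves consideration first. Fixation and the higher refractive index of Mowiol can both shorten it, but they act on ligand and vehicle samples alike. Donor-only cells remain at 2.00 ns, which also argues against autofluorescence or a ligand-induced change in the donor's environment. Neither the ligand nor the siRNA carries a dye, and any borohydride damage to mRFP1 would tend to reduce transfer.

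Next, blocking endocytosis could leave more receptor at the surface and increase chance encounters between fluorophores. Matching surface expression and acceptor:donor ratios addresses this, and the non-interacting acceptor shows that simply sharing the membrane is insufficient. Local crowding in stalled coated pits is less directly controlled, but it would require a large share of the donors to be very densely packed. It would also have to reproduce the control value by coincidence, despite a different receptor distribution, making it a less economical explanation.

The remaining question is whether endocytosis continued anyway, through residual dynamin-2, another isoform or a dynamin-independent route. Knockdown alone would leave that open, but internalisation itself was verified as blocked. A small escaping fraction could hardly deliver the full 0.20 ns change across three experiments. If uptake were required, blocking it should at least have reduced the response.

The drop in dynamin-depleted cells therefore means that ligand brings receptors within a few nanometres of one another at the plasma membrane, to the same measured extent as in control cells at ten minutes. As usual for FRET, that association could include larger oligomers as well as dimers. It can be concluded with good confidence that ligand-induced dimerisation, as this assay reports it, does not require endocytosis, and no further control is needed.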